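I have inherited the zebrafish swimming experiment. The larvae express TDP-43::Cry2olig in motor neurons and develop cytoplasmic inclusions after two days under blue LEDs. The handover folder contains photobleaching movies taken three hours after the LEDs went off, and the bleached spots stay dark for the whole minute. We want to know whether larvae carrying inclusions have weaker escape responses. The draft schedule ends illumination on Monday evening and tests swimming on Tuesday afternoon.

The usual move would be to call these inclusions permanent because they don't recover from bleaching, but a minute cannot reveal losses that take hours. A six-hour half-life removes only about 0.2% per minute. In worm neurons, this fusion can be immobile after six dark hours yet dissolve at around twelve, eventually looking mainly nuclear again. Tuesday's larvae might have few inclusions left.

That timing is qualitative and labs report mixed results, so I need the lifetime in our fish. I'll image at 0, 1, 6, 12, 16 and 24 hours after lights-off, using fresh larvae each time because blue imaging light can reactivate Cry2olig. Cry2olig-only larvae will run alongside.

From mean counts per fixed neurite length, I'll calculate the remaining fraction, R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N is for illuminated larvae and D is for dark siblings.

Swimming tests belong where R stays near one. Meanwhile, I'll shift illumination to end just before testing, finish within six hours, and image siblings to confirm inclusions. Dark-reared fusion larvae and illuminated Cry2olig-only larvae will swim too.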